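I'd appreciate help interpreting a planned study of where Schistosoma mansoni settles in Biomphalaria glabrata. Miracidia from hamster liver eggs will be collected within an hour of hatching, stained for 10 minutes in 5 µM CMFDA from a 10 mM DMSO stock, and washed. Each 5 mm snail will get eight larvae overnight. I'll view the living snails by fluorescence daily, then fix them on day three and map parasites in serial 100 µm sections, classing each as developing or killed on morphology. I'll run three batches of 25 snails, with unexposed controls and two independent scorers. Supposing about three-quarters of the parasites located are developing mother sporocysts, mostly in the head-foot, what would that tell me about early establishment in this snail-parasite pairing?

Every larva will have been stained, and unexposed snails cannot show whether the dye or solvent affects infectivity. However, your dilution leaves only 0.05% DMSO, and ten minutes in 5 µM CMFDA followed by washing is a mild live-cell treatment, completed well within the miracidia's infective life. Any harm would also tend to reduce development, so it would not explain finding mostly healthy sporocysts.

Your result would indicate a largely compatible pairing at this early stage. Resistant snails usually encapsulate and destroy sporocysts within the first few days, so day three is a suitable time to see the difference. The head-foot location is also what you would expect, since S. mansoni miracidia transform close to where they penetrate, and migration to the digestive gland comes later, with the daughter sporocysts. The killed quarter fits the usual variation in compatibility between individual larvae and snails.

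Report the three-quarters as a fraction of parasites located, alongside the number found per eight larvae and the proportion of snails with at least one developing sporocyst in each batch.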